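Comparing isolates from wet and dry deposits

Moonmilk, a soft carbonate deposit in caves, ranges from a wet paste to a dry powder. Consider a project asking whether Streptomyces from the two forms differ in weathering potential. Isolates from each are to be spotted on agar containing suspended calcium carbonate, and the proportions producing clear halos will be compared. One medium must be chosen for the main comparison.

Use minimal agar containing 2 g/l CaCO₃ without added sugar. Spot both groups in duplicate on the same batch, include uninoculated controls, and incubate for 4 weeks at 28°C. Record growth separately from clearing. For each group, divide the number of halo-forming isolates by the number that grew, and report growth failures alongside.

Supplying glucose as a source of acid seems sensible, but it suppresses dissolution by many moonmilk Streptomyces on minimal agar. At 5 g/l, it reduces the number of positives about threefold. Both groups could then appear largely inactive, and any difference between them might reflect their responses to sugar. Glucose does promote clearing by some strains on 1:100 nutrient agar, but that medium reveals far fewer dissolvers.

A halo indicates dissolution in culture and does not demonstrate weathering underground. A small minority of strains also clear only with glucose, so a complete inventory would need a second plate. For the main wet and dry comparison, use the proportions from sugar-free minimal agar.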